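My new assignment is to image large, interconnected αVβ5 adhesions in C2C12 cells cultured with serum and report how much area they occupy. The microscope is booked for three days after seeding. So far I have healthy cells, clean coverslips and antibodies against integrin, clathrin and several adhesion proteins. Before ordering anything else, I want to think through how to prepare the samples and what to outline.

Ordinarily I would use vitronectin, the integrin's ligand, but large networks need about ten days on it. I will instead polymerize a very thin layer of neutralized collagen I into fibrils for 30 minutes at 37 °C, seed in 10% serum and fix at 48–72 hours. The speed advantage is not well quantified, so I will run vitronectin alongside.

I will outline interconnected structures containing both αV and stonin1. Most of their area lacks clathrin, so that stain would miss much of each network. Clathrin plaques get their own measurement.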